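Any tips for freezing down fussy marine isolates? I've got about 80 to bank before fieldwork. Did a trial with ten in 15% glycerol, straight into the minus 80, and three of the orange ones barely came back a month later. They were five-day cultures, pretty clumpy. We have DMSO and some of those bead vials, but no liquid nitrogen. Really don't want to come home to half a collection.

I'd freeze them younger, since five-day clumpy cultures may be well past their best. Harvest in late log phase, disperse gently, and resuspend at about ten times the density in fresh marine broth with 15% glycerol, keeping the usual salinity. Allow 15 minutes to equilibrate, then cool slowly in an isopropanol freezing container or polystyrene box at minus 80.

For the orange ones, also bank vials in 7% DMSO, freezing promptly. Use beads only as extras, since their fluid may lack sea salts.

Make three vials each, split between freezers if possible, and test one before leaving. Thaw quickly, plate heavily on marine agar, and give slow growers two weeks. Keep sealed slants of the fussy ones somewhere cool and dark as insurance.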